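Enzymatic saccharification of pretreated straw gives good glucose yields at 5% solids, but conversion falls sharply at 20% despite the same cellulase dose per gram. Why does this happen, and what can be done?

This is the usual high-solids effect. The main causes are glucose and cellobiose inhibiting the enzymes, and poor mixing with little free water. Pretreatment inhibitors are also over four times as concentrated.

Start at 10 to 12% solids with all the enzyme, then feed the rest as the slurry liquefies, using tumbling or strong stirring. Use a blend rich in beta-glucosidase and xylanase, hold pH near 5 at 50 °C, and allow 96 hours.

To identify the cause, run 5% solids with added glucose, and separately in liquor from the 20% run at matching glucose. Equal suppression indicates product inhibition, which simultaneous saccharification and fermentation relieves. Worse results in liquor suggest washing the straw. Little suppression points to mixing or water limitation. If yields stay poor, 15% is a reasonable compromise.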